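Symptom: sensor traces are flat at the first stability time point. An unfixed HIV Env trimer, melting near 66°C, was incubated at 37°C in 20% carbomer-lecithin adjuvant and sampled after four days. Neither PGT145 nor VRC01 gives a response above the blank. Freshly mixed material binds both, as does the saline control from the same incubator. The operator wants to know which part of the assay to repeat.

Likely cause: the antigen has been lost. Carbomer-lecithin can abolish binding to thermostable unfixed Env within three days, taking apex and CD4-binding-site epitopes together. Replacing sensors will not restore it.

Action: repeat the incubation with samples at 0, 2, 6, 12, 24, 48 and 72 hours, diluting late ones minimally. Report each antibody as a percentage of its untreated starting response. Look for a smeared or missing native gel band, since rates are known for few trimers. For longer survival, try saponin complexes, which leave roughly half after a week.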